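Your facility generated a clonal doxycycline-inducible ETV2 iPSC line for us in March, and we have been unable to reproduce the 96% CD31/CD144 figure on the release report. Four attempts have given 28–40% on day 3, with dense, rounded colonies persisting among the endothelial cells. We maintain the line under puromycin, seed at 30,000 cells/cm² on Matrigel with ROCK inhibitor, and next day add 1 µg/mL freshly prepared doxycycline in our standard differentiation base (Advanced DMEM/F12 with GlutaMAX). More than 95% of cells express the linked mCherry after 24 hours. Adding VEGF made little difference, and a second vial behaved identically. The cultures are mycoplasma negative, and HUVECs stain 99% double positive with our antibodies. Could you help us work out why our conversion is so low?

The most likely cause is the Advanced DMEM/F12, which can give much lower purity than plain DMEM/F12 during direct ETV2 induction. It contains insulin and lipid-rich albumin, which may help unconverted iPSCs survive and proliferate, and insulin alone can lower purity. That would fit your dense colonies, while your mCherry result, second vial and HUVEC control argue against silencing, a bad vial or a staining problem.

The medium effect may not hold in every lab, so we suggest seeding one plate, rinsing the next day, and comparing your current base with plain DMEM/F12, without insulin, ITS, B-27 or serum. Use 1 µg/mL doxycycline throughout and feed daily. A third condition of plain medium plus 10 µg/mL insulin will show whether insulin itself is responsible. Expect noticeably more floating cells in the plain medium, and please don't discard those wells. On day 3, record endothelial cells per well as well as the CD31/CD144 percentage, to distinguish better conversion from loss of unconverted cells. Then move them into complete endothelial medium with VEGF to recover numbers. Insulin is fine at that stage.

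The next possibility is sparse seeding. Cell numbers fall in plain medium, so aim for a nearly confluent monolayer at induction, which usually means seeding 100,000 to 300,000 cells/cm². Running each medium at your usual 30,000 and at 200,000 cells/cm² will test this on the same plate. Avoid clumping too, since cells inside compact colonies convert poorly. Dissociate fully with Accutase, pass through a 40 µm strainer and induce within 24 hours.

Less likely, ETV2 expression may be too weak or brief in some cells, even though they score as mCherry positive at 24 hours. Check the colonies on day 3. If they are dim, try 2 µg/mL doxycycline. If they are bright and still OCT4 positive, the culture conditions remain the better explanation.

Should conversion stay low, two days of mesoderm induction with about 6 µM CHIR99021 in your current base before doxycycline and VEGF is a good fallback, and CD144 beads can enrich your existing cultures in the meantime. In that case, please also send us your day 3 images and flow plots so that we can compare them, and your medium and density, with the release run.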